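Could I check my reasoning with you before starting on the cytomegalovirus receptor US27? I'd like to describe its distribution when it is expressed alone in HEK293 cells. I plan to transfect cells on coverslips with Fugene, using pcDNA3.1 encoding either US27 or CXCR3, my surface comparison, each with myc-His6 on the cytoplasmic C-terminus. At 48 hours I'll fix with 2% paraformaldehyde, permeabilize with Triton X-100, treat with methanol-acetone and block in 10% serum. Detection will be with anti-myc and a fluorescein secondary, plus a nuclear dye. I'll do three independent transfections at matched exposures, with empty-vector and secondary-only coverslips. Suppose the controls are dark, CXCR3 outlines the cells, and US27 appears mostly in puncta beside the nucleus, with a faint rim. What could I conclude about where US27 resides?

Once the cells are permeabilized, anti-myc reaches the cytoplasmic tail wherever the receptor sits, so you get a snapshot of the surface and internal pools together. Dark controls tell you the signal comes from the expressed protein, and the CXCR3 outline shows that your fixation and extraction preserve surface receptor well enough to see it.

I do wonder about the tag, since receptor tails carry sorting signals. To mislead you, it would have to turn a mainly surface receptor into a mainly internal one. But CXCR3 reaches the surface with the same tag, so it isn't a general retention signal. It could mask a motif needing a free C-terminus, but the usual endocytic signals lie within the tail and tolerate a short extension, so I wouldn't expect it to create this contrast.

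If the pattern holds across your three transfections, you can conclude that US27 expressed alone in HEK293 cells resides mainly in intracellular, perinuclear structures, with a small pool at or near the plasma membrane. Endosomal and Golgi co-stains would let you name those structures.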